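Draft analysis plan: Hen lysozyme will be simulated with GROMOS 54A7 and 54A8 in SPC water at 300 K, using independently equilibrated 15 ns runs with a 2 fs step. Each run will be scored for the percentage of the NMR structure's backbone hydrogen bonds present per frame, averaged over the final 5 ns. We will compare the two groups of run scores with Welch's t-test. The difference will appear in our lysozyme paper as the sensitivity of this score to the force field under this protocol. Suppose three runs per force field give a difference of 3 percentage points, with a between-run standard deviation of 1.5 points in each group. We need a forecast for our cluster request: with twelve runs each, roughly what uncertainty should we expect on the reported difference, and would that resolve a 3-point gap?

Each trajectory starts from its own equilibration and is reduced to one score, so the run is the correct unit of replication. Frames within the final 5 ns are correlated, but that is already reflected in the between-run standard deviation and requires no further correction.

Fifteen nanoseconds may be too short to sample slow rearrangements of lysozyme, and the runs may retain some memory of the starting structure. That would matter for a claim about equilibrium behavior, but the reported quantity is explicitly the sensitivity under this protocol. Likewise, the NMR reference and hydrogen bond criterion define the score equally for both force fields and add no sampling error between runs. Although individual bonds are counted as present or absent, averaging over many bonds and frames should give scores regular enough for Welch's test.

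The ordinary calculation therefore applies. With twelve runs per group, the standard error of the difference is 1.5 times the square root of 2/12, or 0.61 percentage points. With about 22 degrees of freedom, the 95% interval extends 2.07 times that, or about 1.3 points, on either side. A true 3-point gap would be 4.9 standard errors from zero, giving power above 99% at a two-sided 5% threshold.

The remaining uncertainty lies in the pilot estimates. The pooled standard deviation rests on only four degrees of freedom, so additional runs could reveal a wider spread. Twelve runs leave useful room for this: even with an assumed standard deviation of 2.5 points, the interval would be about ±2.1 points and power about 80%. The pilot difference itself has a 95% interval of roughly ±3.4 points, so the final estimate need not stay at 3. A smaller difference with a tight interval would still be a valid measure of sensitivity.

Request twelve runs per force field, 360 ns in total plus equilibration, and expect a standard error near 0.6 points and a 95% interval of about ±1.3 points. The exact width is provisional, but confidence is high that this design would resolve a true 3-point gap.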